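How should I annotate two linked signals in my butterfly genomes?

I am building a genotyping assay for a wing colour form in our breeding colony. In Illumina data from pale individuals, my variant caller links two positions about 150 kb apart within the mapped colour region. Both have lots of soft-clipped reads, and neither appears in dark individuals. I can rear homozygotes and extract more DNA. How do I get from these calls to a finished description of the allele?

Treat both positions as candidates until you have sequenced across them. Pale butterflies may have DNA that your reference lacks. Its reads can settle on a short similar repeat elsewhere, with the remainder clipped at the end of the match. You then get precise clipping, exclusive to pale animals, at a perfectly normal site. Accepting the call could give you a misplaced or greatly oversized variant.

Start by collecting every cluster in the colour region, including where mates and supplementary alignments fall. Search the aligned pieces and the clipped tails against the genome. Be wary of short anchors, a repeat common to both sites, or tails that match nothing.

Now do the essential bench work. Amplify each site separately by long-range PCR in pale and dark homozygotes, and sequence the products with long reads. Put primers in flanks that align cleanly, and allow for products many kilobases longer than expected. Heterozygotes are risky because the short allele can take over the reaction. If pale animals match the reference at a site, it is probably intact.

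Make a consensus of the new allele, polish it with your Illumina reads, and splice it in where its flanks place it. Adjust the joins until carrier reads run through without clipping.

Then comes the decisive check: remap everybody and look at all the original positions. If the allele accounts for everything, even the distant cluster will disappear, and noncarriers will show a deletion. Anything left suggests a bad assembly or another variant.

Genotype on this reference using depth and junction reads, watching for intermediate lengths. Include that genotype as a covariate and see whether the association disappears, though causation needs functional work. Check related species before calling it an insertion, since your reference might carry a derived deletion.

Evidence on how common this artefact is remains thin, and your caller may be right. Existing long reads spanning the variant from unique flanks would largely settle it. Otherwise, report only where the colour-associated clipped reads map until you have checked.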